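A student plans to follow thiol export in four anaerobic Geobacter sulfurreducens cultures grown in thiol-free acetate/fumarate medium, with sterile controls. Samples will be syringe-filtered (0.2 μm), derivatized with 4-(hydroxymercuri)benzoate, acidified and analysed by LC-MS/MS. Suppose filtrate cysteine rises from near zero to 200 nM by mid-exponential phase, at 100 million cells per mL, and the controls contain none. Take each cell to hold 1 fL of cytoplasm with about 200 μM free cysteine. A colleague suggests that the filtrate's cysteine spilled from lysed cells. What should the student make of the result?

Your colleague's idea can be checked against how much cysteine the cells hold. At 100 million cells per mL and 1 fL each, cytoplasm makes up one ten-thousandth of the culture volume. Releasing all of its 200 μM cysteine would give only 20 nM. You would need ten times the standing population to have lysed, whereas a generous 10% lysis supplies 2 nM. The same 20 nM ceiling covers cells ruptured or made leaky by syringe pressure, the membrane or brief air exposure.

Protein is a larger reservoir, holding very roughly 1 μM cysteine residues at this density, so could the workup liberate some? The mercurial binds protein thiols and can disrupt iron-sulfur clusters, but neither it nor mild acidification hydrolyses peptide bonds, and both are added after the cells are removed. Biological digestion would require something like a fifth of the culture's protein to be broken down completely, which is implausible during exponential growth.

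The sterile controls exclude cysteine coming from the medium, syringe, filter or reagents. Adsorption and oxidation during handling would lower your reading, so they cannot explain the excess.

You can reasonably read the result as net release of cysteine by intact, growing cells. Lysis probably accounts for about 1% or less, and spilling the entire free pool would explain only 10%. The measurement does not distinguish transporter-mediated export from continuous leakage of newly made cysteine, so leave that mechanism open.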